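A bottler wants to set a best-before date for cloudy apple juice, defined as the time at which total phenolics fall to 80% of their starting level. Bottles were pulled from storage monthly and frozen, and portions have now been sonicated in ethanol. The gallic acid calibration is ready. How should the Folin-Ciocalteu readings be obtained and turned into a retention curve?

Let D be the dissolved response and P the response apparently carried by particles. Reacting cloudy extract measures D + P. Filtering or hard centrifugation beforehand leaves roughly D, possibly a fifth to a third less despite sonication. With f = P/(D + P), apparent retention equals whole-extract retention × (1 − f at that month)/(1 − f initially). Any drift in f therefore shifts the date.

So resuspend, complete the reaction, filter through 0.22 μm nylon and promptly read at 760 nm, treating standards and blanks identically. Divide each concentration by the initial one. Evidence is limited, so try both orders on the first and last bottles.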